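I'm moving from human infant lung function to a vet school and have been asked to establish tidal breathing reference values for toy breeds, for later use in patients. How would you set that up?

I'd measure awake, unsedated dogs with a close-fitting mask and a small pneumotachograph. Much of your infant practice transfers, particularly the attention to dead space and leaks, but you lose quiet sleep as a standard state, and panting becomes the main obstacle.

- Choose equipment for tidal volumes of roughly 10 to 15 mL/kg. A 0 to 10 L/min head suits the smallest dogs, but larger or excited ones need about 35 L/min. Sample at 200 Hz, verify with a 100 mL syringe and apply BTPS correction.
- Minimise mask dead space, aiming for about 2 mL/kg, and keep the diaphragm behind the corners of the lips.
- Define health by history, examination and ideally chest radiographs. Screen for tracheal collapse, mitral disease and obesity, and treat brachycephalic breeds separately.
- Record at 20 to 22 °C after a four-hour fast and 15 minutes of settling, with a consistent posture and no pressure on the neck. Collect three runs of 30 to 60 seconds, keeping at least ten steady breaths without panting, sniffing or leaks.
- Report rate, tidal volume, minute ventilation, Ti, Te, peak flows, tPTEF/Te and the expiratory to inspiratory flow ratio at mid-volume.
- Keep the raw traces and add the low-flow fraction, the share of Te left once flow falls below 25% of its peak. Small dogs with severe bronchial collapse can exhale quickly and then trail off in a long tail that moves too little air to show on a flow-volume loop. The index still needs validating against bronchoscopy in your patients.

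Pilot on 10 to 15 dogs, repeating on a second day to establish repeatability. Then aim for 120 for nonparametric 95% reference intervals, following the ASVCP guidelines. With 40 to 60, use robust methods and accept wider confidence limits. Regress on weight and test age and breed effects, since dividing by kilograms can mislead across sizes.

If many dogs refuse the mask, barometric whole-body plethysmography is better tolerated and suits distressed patients, though its volumes are only estimates and need their own reference values. Sedation likewise needs a separate set.

Send owners home with a practice mask and have them reward wearing it for a week. Ask for a video of sleeping breathing too, which shows how much the clinic raises the rate.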